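Why can a reproducible signal have the wrong source? When rare fluorescent cells are sorted from zebrafish larvae, pancreatic cells can pass the gate too, possibly through natural fluorescence or faint reporter activity. Their abundant transcripts can outrank real markers however often the sort is repeated.

QUMA-1, a dye for folded RNA in human cells, also stains DNA in fixed malaria parasites, so even consistent images exaggerate the RNA. Both methods admit something unintended, which takes an independent test to identify.

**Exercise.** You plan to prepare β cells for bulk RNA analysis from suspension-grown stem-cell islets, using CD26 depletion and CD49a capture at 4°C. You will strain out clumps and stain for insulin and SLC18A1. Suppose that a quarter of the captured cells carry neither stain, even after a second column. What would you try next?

**Solution.** One marker rule defines this sample, and repeating it won't remove other cells that satisfy it. The column matches the gate or dye, and the unstained cells may match the pancreas or DNA. Dismissing them as immature β cells would misassign their RNA.

Identify them before sorting again. Somatostatin-producing δ cells can co-purify here, perhaps by displaying CD49a, although not all laboratories find them. Stain a sparse aliquot for insulin and somatostatin with DAPI, and count about 500 cells. Report the somatostatin-only share as δ carryover. If many remain double-negative, stain another aliquot for glucagon.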